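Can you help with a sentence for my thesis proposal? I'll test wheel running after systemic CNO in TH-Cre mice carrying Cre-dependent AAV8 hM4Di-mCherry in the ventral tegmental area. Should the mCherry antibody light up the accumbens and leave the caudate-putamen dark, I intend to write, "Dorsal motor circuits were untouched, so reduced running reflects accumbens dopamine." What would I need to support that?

You would need more than a dark caudate-putamen. This fusion can stain less striatum than unfused mCherry, and CNO acting on cell bodies could quiet axons you cannot see. Trace the projections in several mice given unfused mCherry, matching serotype, promoter, titer, injection, expression time, staining and imaging. If comparable midbrain populations yield a larger field, count all of it as potentially inhibited. Put that mapping in the proposal, and delete "untouched" until you have measured dorsal dopamine release in intact mice with and without CNO.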